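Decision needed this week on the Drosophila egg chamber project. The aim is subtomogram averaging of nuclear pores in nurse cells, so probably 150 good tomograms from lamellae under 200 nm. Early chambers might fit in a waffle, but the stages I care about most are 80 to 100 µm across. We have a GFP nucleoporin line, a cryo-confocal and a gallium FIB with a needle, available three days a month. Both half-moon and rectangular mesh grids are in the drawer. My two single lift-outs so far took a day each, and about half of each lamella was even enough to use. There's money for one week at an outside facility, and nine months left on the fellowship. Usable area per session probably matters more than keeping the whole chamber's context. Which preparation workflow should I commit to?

Commit to serial lift-out from high-pressure frozen chambers, using the rectangular mesh grids. Single lift-outs would give you at most 27 half-usable lamellae, whereas serial sectioning gives many per block, and attachment on both sides helps them thin evenly.

Freeze in the shallowest carriers that avoid crushing, typically 100 to 150 µm, with 20% dextran or Ficoll. Target nurse cell nuclei by cryo-confocal, trim the block to fit between the bars, and cut roughly 4 µm slices. Recheck GFP, cap the slice tops with thin organometallic platinum, polish the leading faces at 1 nA and coat them, then thin only where there's nuclear envelope. Polishing through a bare top can groove the face and cost you area to curtaining. The cap doesn't help in every lab, so compare a few slices with and without it in your first session.

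I'd budget for 8 to 12 lamellae per three-day session. Assuming two or three good tomograms each, you need roughly five to nine sessions, so the outside week matters. Spend it on a cryo plasma FIB with experienced serial lift-out staff by month two, bringing mapped samples. Check vitrification by TEM beforehand, and aim to finish collecting by month six, averaging as you go.

Waffles are better only if chambers under about 50 µm can answer your question, and half-moons suit the occasional rare target. If you have fewer than about 40 good tomograms by the end of month three, move the main dataset to waffled early chambers and reserve lift-out for a smaller comparison.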